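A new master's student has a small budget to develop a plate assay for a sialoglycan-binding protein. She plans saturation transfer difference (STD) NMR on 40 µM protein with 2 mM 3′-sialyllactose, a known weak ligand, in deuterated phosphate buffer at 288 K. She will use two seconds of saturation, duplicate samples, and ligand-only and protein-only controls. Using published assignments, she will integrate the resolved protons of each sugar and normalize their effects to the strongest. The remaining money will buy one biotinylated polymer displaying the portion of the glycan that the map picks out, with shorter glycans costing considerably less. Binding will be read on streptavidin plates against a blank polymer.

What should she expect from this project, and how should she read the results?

The NMR will probably work. A weak ligand in fiftyfold excess generally exchanges quickly enough for saturation transfer, and the controls cover direct irradiation and protein background. Overlap will obscure some ring protons, but each sugar has usable signals. The likely map has sialic acid strongest, especially its N-acetyl group, with galactose weaker and glucose faint.

The risk lies in turning that map into a purchase. STD reports proximity to protein protons, modified by relaxation, and does not measure how much binding energy each residue supplies. Normalization also guarantees a winner. Galactose could give modest signals while providing an essential hydrogen bond or the linkage geometry that positions sialic acid, and even glucose may help by holding the epitope away from the polymer backbone. A map dominated by sialic acid would thus invite buying the cheap monosaccharide polymer, although only the trisaccharide is known to bind. The fragment might work, but a blank plate would be uninterpretable, with no money left to try again. Shorter saturation would reduce relaxation bias without showing that a fragment is sufficient.

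Even the right glycan must hold the protein through washing. A weak interaction usually dissociates within seconds or less, and an immobilized polymer offers limited help if the protein has only one site. Its valency is not stated, so this is a plausible second route to an empty plate.

She should read the map as a description of contacts within the intact ligand and reserve the money for the full 3′-sialyllactose polymer, however faint the lactose signals appear. Unless the protein is already multivalent, she should precomplex it with its detection antibodies before adding it to the wells. A concentration-dependent signal above the blank polymer would then indicate a working assay, with its midpoint reflecting avidity rather than single-site affinity.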